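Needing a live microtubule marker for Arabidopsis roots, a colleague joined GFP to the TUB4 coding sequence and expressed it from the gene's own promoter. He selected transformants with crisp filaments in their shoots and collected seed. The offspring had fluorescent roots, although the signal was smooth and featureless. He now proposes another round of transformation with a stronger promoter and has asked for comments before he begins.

Review: The fluorescence shows that the roots already make the fusion. The difficulty is that wild-type GFP-TUB4 incorporates poorly there, however well it performs in shoots. This is a property of the construct, so repeating the transformation offers little, and a 35S version would compromise growth and survival.

I recommend retaining the promoter, of which about 1.5 kb is enough, and the N-terminal tag. He should alter only tubulin codon 166, from threonine to alanine. Removing this phosphorylation site yields strong filament labelling in roots.

Selection must also move to the root cells of interest. He should view roughly ten independent lines next to his original, measure filament crossings per length of a line spanning the cell, and check that the peaks overlap an antibody label.

No growth defects have been reported for this design, but the evidence is descriptive. Elongation, skewing and cell-file twisting should therefore be compared with untransformed plants. Any conclusions about dynamics or tubulin phosphorylation will need support from another marker.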